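A hasty reader, seeing secretion barely change after mast cells receive a plasmid, would call the introduced gene inactive. But many cells in the well never took it up, and their ordinary secretion dilutes the effect.

Similarly, a fungus carrying a silencing construct may infect plants normally, suggesting that the targeted genes are unimportant. Yet genes suppressed in culture can rebound in the host, possibly through cross-regulation. Both readings mistake partial reach for complete reach.

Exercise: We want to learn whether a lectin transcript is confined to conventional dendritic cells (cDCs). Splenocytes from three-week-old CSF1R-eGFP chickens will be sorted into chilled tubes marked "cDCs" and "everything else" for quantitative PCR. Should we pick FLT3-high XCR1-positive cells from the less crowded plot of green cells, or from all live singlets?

Solution: One option relies on a label to capture an entire class, so any members it misses will carry their activity into the comparison group.

Non-green cDCs match the plasmid-free cells and rebounding genes. They would enter "everything else", where their RNA could make a cDC-specific transcript seem to be expressed by other cell types. Enriching for labelled cells helps with the mast cells, but cannot help here, because the leftovers are also being measured.

Choose the second option. For unknown reasons, about 20% of splenic cDCs in this line are eGFP-negative or low, with surface CSF1R equal to the others'. Exclude doublets and dead cells, plot FLT3 against XCR1 for everything remaining, and send the whole FLT3-high XCR1-positive cluster to the cDC tube. Reanalyse the other tube for that cluster, and record eGFP only to describe what was sorted.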